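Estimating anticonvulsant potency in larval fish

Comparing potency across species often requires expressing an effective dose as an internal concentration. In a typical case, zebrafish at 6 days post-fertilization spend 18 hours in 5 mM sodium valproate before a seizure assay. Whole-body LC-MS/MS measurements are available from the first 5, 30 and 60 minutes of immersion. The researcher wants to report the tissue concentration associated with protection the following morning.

Measure the concentration at the time of the seizure assay. A saturating curve fitted to the first hour can only rise or level off, whereas living larvae can change how quickly they absorb and remove a drug. Valproate may triple between 5 and 60 minutes and lose that entire gain by morning, ending near one hundredth of the bath concentration. Extrapolation would then make the drug appear much less potent than it is.

Run the behavioral assay at both 1 and 18 hours. At each time, harvest at least six identically treated siblings per pool, and replicate across three days. Use a short, uniform wash and a dip-and-wash control, and calibrate in homogenate for 0.1–10% of the bath. Assuming a density of 1 g/mL, divide ng/g by 144.2, the molecular weight of valproic acid, to obtain µM. Pair each effect with its own measurement.

The decline is not a universal finding, so verify it directly, because protection can persist while levels fall. Also score baseline movement, which overnight valproate can reduce. Whole-body values do not establish brain exposure.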